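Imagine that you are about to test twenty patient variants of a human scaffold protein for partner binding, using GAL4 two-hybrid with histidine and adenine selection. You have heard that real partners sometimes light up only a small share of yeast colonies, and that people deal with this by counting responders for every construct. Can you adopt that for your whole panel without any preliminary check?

Check your wild-type pair first. What you heard does happen: the fly proteins BEAF-32B and Pbro bind outside yeast, yet only one colony in ten or twenty responds under this selection. Six colonies miss that at least half the time, so never call a variant defective on a handful. Your human proteins, though, may respond in nearly every colony, and you would be committing to a thousand patches or more without knowing.

So patch about 100 wild-type colonies, each on its own, and the same number for both empty-vector controls. Compare them by Fisher's exact test, and pick more if a slight excess is not significant.

Suppose a minority responds above background. Counting is then the sensible thing to attempt, though it may not separate every variant from wild type. Take 50–100 colonies each, score those that grow and turn blue on selective X-α-Gal plates, and confirm rare positives by retransformation and pull-down. Those percentages are not affinities.

If nearly all wild-type colonies respond and the controls are clean, accept clear positives from a few colonies, and save the hundred-colony test for variants that look negative.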